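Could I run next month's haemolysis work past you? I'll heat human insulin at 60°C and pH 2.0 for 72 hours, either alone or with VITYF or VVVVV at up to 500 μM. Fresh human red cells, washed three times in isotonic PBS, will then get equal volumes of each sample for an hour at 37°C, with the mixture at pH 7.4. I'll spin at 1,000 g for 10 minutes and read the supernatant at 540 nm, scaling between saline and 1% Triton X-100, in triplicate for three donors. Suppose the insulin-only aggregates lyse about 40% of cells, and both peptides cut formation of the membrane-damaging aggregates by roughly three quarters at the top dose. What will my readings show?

The peptides go onto the cells along with the insulin, at up to 250 μM after mixing, and both are hydrophobic, so I wonder whether they could lyse cells themselves. To hide the protection, they'd need to cause roughly 30% lysis within an hour. But lytic peptides are usually much longer, amphipathic and often cationic. These are five residues long, have essentially no net charge at pH 7.4, and are far too short to span a bilayer. VVVVV is more likely to clump and end up in your pellet. I wouldn't expect either to add much.

So the insulin-only samples should give clearly red supernatants, with A540 about 40% of the way from saline to Triton. At the top dose of either peptide, I'd expect much paler supernatants, larger intact cell pellets and roughly 10% haemolysis, assuming lysis scales about proportionally with the amount of damaging aggregate. Lower doses should fall between those values. Donors may differ a little in absolute lysis, but all three should show the drop, with the two peptides protecting about equally.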